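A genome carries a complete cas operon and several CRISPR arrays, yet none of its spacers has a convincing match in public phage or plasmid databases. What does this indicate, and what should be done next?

Most likely, the phages and plasmids this organism encounters have not been sequenced. Most spacers across prokaryotes have no database match, so this says little about whether the system works. The targets may also have diverged since the spacers were acquired, or the search may have been too strict.

I would proceed in this order:

1. Check the arrays in CRISPRCasFinder or CRISPRCasTyper, then line up the spacers by each end yourself. Array finders can leave repeat bases on the spacers of short arrays, which spoils matches. If nearly all share several bases at one end, return that block to the repeat.
2. Repeat the search with blastn-short, a word size of 7 and low-complexity filtering off. Include a spacer with a known target as a positive control, and count mismatches over the whole spacer, allowing about three.
3. Expand to IMG/VR, IMG/PR, prophages in related genomes and metagenomes from the same habitat. Exclude hits to other CRISPR arrays.
4. If you relax the cutoff, run shuffled spacers alongside. An excess of real hits with a consistent flanking motif supports diverged targets.
5. If nothing turns up, sequence a virome from the original habitat, where relevant phages are likeliest to be.

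If your real question is whether the system is active, test that directly. Small RNA sequencing shows whether crRNAs are processed, and a plasmid interference assay shows whether they work. Use a spacer near the leader, with a PAM predicted from close relatives or a randomized PAM library.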